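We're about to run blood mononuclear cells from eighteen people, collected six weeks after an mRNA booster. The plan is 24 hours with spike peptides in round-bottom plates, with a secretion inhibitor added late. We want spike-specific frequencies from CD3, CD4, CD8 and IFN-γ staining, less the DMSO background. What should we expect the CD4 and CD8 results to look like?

Notice that your definition of a specific cell hangs on one readout. Such definitions hold in the circumstances where they were established, but can take in other cells once circumstances shift. In yeast meiosis, for instance, release of the protein Cdc14 normally marks chromosome separation, yet in some mutants it also flags cells that haven't got there. The reason is unknown, so the resemblance is only in the inference.

For your assay, the circumstance is time, and the mechanism is known. Over 24 hours, IFN-γ from true responders elicits more from mucosal-associated invariant T (MAIT), γδ and NK cells, until these can be the majority of positive cells. I can't predict your percentages, but expect overestimates, probably worst for CD8, which most MAIT cells express. Donors with many MAIT cells may look like your best responders.

Your DMSO wells won't reveal this, because nothing starts the cascade there, and adding CD69 won't separate cells that all upregulate it. Cut the stimulation to about eight hours if you can. Otherwise, keep the CD3 gate to remove NK cells, then exclude TCRγδ+ cells and MAIT cells, identified as Vα7.2+CD161-high or MR1/5-OP-RU tetramer-positive. Gate CD4 and CD8 from what remains, and treat the controls identically.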